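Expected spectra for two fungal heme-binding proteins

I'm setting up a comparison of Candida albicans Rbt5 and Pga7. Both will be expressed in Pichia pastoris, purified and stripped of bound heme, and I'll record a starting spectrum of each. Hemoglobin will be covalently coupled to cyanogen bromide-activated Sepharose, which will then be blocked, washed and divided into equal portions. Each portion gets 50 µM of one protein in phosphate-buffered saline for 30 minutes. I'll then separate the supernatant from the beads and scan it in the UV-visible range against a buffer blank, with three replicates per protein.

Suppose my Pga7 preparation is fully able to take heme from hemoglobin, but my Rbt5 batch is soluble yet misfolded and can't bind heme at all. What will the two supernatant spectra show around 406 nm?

Let's follow the heme. It starts on the beads, and we see a Soret band only if it reaches the supernatant. Active Pga7 provides a soluble carrier, while our misfolded Rbt5 provides none.

The buffer blank has never touched beads, though, so anything they release won't cancel. Hemoglobin can dissociate into dimers, and subunits that weren't directly coupled can leak and absorb near 406 nm. How much would mislead us? With a Soret coefficient of roughly 100,000 per molar per centimetre, loading just a fifth of our Pga7 gives an absorbance near 1, provided the beads supply enough heme. Matching that takes about 10 µM leaked heme. Washing removes most loosely held material, so in 30 minutes of PBS we'd more plausibly get submicromolar leakage, worth roughly a few hundredths of an absorbance unit.

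What about heme leaving the globin spontaneously? Methemoglobin does release it, but without an acceptor it mostly rebinds or sticks to the beads, and free hemin gives a weaker, broader band near 385 nm. Stray bead fragments or aggregates would give a sloping baseline, which we wouldn't mistake for a sharp peak.

So we expect Pga7 to gain a clear Soret peak around 406 nm, while Rbt5 stays close to its stripped starting spectrum, with its ultraviolet protein absorbance and at most a small bump near 406 nm. A portion of beads incubated with PBS alone would measure that background. The contrast would correctly show that this Rbt5 batch is inactive, without telling us what folded Rbt5 can do.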